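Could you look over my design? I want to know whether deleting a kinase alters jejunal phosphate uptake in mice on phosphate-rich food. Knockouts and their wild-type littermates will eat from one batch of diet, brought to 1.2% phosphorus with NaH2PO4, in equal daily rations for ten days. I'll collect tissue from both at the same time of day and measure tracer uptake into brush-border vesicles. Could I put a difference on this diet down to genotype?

Uptake data like yours come from animals that swallow acid along with their phosphate, since NaH2PO4 supplies both. That causes trouble when one group gets more of the salt than another, even with sodium chloride in the control food. In rats, such supplements can actually drive uptake upward, and the acid is one suspect. The rise is not seen in rat jejunum with every diet at pH 7.2. Other labs do not all get the same outcome, so anyone crediting it to phosphate should check their own animals against food pH-matched with K2HPO4 and NaH2PO4.

Your mice, though, will eat equal amounts of one batch. They receive the same phosphate and the same acid, and what separates the groups is the deletion. You need no extra diet for that question.

Keep the rations and collection times as planned, process both genotypes together on each assay day, and treat each independent vesicle preparation as one replicate. Name the salt in your methods, and report any difference as the effect of genotype on this diet.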